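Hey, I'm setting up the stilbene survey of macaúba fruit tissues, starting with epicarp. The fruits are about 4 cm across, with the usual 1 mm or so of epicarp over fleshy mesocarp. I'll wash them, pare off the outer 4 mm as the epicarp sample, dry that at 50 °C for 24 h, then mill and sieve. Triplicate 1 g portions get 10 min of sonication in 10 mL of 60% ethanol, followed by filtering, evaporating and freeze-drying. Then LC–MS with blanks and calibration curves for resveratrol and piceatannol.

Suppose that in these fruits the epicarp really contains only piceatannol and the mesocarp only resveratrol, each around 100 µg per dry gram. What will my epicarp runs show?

The knife determines what this sample contains. A 4 mm paring takes about 1 mm of epicarp and 3 mm of mesocarp. For a sphere of radius 20 mm, the epicarp volume scales as 20³ − 19³, or 1,141, and the included mesocarp as 19³ − 16³, or 2,763. The sample is therefore roughly 30% epicarp and 70% mesocarp by volume. A drier, denser epicarp would raise its share of dry mass, but would not make the pulp a minor contaminant.

Washing removes none of that pulp, milling mixes it in, and 60% ethanol extracts both stilbenes. Sieving could shift the proportions if tough skin and oily pulp mill differently. Warm drying and light could cause some oxidation or isomerization, particularly loss of piceatannol, but would not remove the mesocarp signal. Blanks and calibration curves will look fine, because the resveratrol really is in the sample.

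The "epicarp" runs will show both compounds, probably with resveratrol dominant: roughly 70 µg/g resveratrol and 30 µg/g piceatannol, assuming similar dry matter per volume and good recovery. This would wrongly assign resveratrol to the epicarp and understate its piceatannol about threefold. The remedy is to remove only the 1 mm shell, scrape its inner face clean before drying, and analyze mesocarp separately.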